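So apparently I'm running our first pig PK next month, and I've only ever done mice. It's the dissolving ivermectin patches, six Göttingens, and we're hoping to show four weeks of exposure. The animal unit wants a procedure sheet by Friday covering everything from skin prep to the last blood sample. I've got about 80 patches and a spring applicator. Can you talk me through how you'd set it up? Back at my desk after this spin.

I'd put four pigs on patches and two on subcutaneous ivermectin at 0.3 mg/kg as a reference. Confirm licence cover and no recent ivermectin or related treatment, and allow two weeks for acclimatisation and sling training. Agree blood access with the vet now, ideally jugular catheters for the early samples, as ear veins won't cope.

Calculate patch numbers from weight and deposition in excised minipig skin, which may overestimate live delivery. A 15 kg pig needs 4.5 mg delivered, or fifteen 1 mg patches at 30% deposition, so check that 80 leaves spares.

Clip behind the ears or on the flank the day before. Under sedation, wash with water, dry thoroughly, stretch the skin and fire the applicator. Mark the sites and cover with foam, film dressing and a jacket, housing singly to prevent chewing and oral dosing. Plan provisionally on 48 hours of wear, with approval for longer. Tips rich in poorly soluble drug can take days to dissolve in live minipigs, and any still attached leave with the patch. At removal, score and photograph the skin, and keep patches and swabs for residual assay.

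Take 2 mL into EDTA predose, at 2, 6 and 24 hours, just before and four hours after removal, daily to day 7, and on days 10, 14, 21, 28 and 35. Spin at 2,000 g for ten minutes and freeze plasma at minus 80, aiming for quantification near 0.1 ng/mL.

Include daily checks, weekly weights, catheter care, humane endpoints and the animals' fate. Dose one pig a week early, so an insertion or wear problem doesn't cost you the study. Remove its patches in groups at 24, 48 and 72 hours, and give the others the shortest tolerated wear at which tips are gone and residual drug levels off.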